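A mouse neutrophil often travels with platelets stuck to its surface. Purify neutrophils by removing everything else, and these decorated cells probably go out with the rubbish. Extra slow spins won't restore the yield, because they clear only free platelets.

Antibody columns are choosy too. Offered a sugar-coated antigen, they keep certain versions, and a binding site that you need may be poorly represented among them, probably because their sugars differ. Both methods buy purity at the cost of some wanted material.

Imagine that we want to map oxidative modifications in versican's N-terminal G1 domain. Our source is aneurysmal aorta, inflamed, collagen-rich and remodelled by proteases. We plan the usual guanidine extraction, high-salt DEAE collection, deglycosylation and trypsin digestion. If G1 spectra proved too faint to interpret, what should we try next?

Ask what the selection excludes, because purifying harder cannot retrieve a form already discarded. Our column selects charged glycosaminoglycan chains, much as the antibody selects its favourite antigen. Cleaved G1 has none, and departs early, like the missing neutrophils. We might abandon the tissue while pouring away our best material.

In this tissue, the high-salt peak gives weaker G1 peptides than no fractionation at all, as an overall enrichment of about threefold fails to offset the loss. So go back to the unfractionated extract. Digest it alongside the early peak, roughly 250–600 mM NaCl, and the late peak. Blot all three for the cleaved fragment versikine, which should favour the first two, and map from whichever gives the best G1 spectra.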